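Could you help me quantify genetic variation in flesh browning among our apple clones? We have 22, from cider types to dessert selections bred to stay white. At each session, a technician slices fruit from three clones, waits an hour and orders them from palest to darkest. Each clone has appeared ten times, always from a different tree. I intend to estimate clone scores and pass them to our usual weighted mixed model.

First find out whether ten appearances can support the spread you expect. With such contrasting apples, genetic SD could be double the residual SD or greater. Clones that are almost always palest or darkest then have such uncertain scores that your weighted model virtually ignores them, making the collection look too uniform.

1. Estimate scores with a Thurstonian model, using normal errors of variance one and a reference clone set to zero.

2. Derive quasi-variances q from the score covariances and plot them against the scores. Steep rises at the ends signal trouble even if the software converges. A clone that is always first or last has no finite score.

3. Run REML with random clone effects and weights 1/q.

4. Simulate your sessions at several true SDs, including values well above that estimate. Rank, refit, and tally bias and failures.

5. Add sessions accordingly, retaining the extreme clones. Roughly 30 appearances each generally serve below a ratio of two, whereas higher ratios may demand over 100. Those figures come from simulated variety trials, so let your own simulation decide.

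If fruit runs out, present the browning order alone.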